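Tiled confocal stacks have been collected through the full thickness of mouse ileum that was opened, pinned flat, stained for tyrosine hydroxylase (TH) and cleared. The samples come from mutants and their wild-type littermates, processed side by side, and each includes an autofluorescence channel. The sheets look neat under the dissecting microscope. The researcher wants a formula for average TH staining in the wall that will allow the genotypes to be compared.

Begin with the layers that supply the signal. Let the outer muscle, including the myenteric plexus, have volume A and signal per volume a. Let the submucosa have volume B and signal per volume b. Intact wall gives

M = (Aa + Bb)/(A + B).

Handling can peel away a fraction f of the outer layer. The exposed submucosa then passes for the outer surface, by eye and very nearly in optical sections. Dissection can also leave incoming mesenteric bundles, with volume C and high signal per volume c, against the wall. An outline drawn with TH hidden can enclose them, giving

M′ = [(1 − f)Aa + Bb + Cc]/[(1 − f)A + B + C].

Peeling lowers total signal, and it lowers the wall's mean if a exceeds b, as is probable. Bundles raise the mean. Both arise before imaging, so a confocal inherits them just as a light-sheet microscope would. Since f and C vary between specimens, recover M by choosing a region in which both are zero.

1. Conceal genotype and reconstruct each entire sheet as 3D surfaces from both channels.
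2. Turn the model, looking for ledges where muscle stops, and examine uncertain areas in slices.
3. Keep only areas with both the myenteric and submucosal plexuses complete, making f zero. Discard sheets with no such area, but keep faint regions whose layers are intact.
4. Show TH and remove bundles traced from outside the wall, making C zero. Thresholding could delete plexus too.
5. Remove mucosa and luminal material, which can contribute nonsympathetic signal.
6. Sum the original TH intensities in this mask and divide by its volume.
7. Review the mask in 3D, compare excluded fractions between genotypes, and test slightly different cuts.

This argument rests on anatomy, and the sizes of the errors are unknown, so estimate them by comparing trimmed and untrimmed values. Because M also depends on TH per axon, measure fiber length before claiming altered density.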